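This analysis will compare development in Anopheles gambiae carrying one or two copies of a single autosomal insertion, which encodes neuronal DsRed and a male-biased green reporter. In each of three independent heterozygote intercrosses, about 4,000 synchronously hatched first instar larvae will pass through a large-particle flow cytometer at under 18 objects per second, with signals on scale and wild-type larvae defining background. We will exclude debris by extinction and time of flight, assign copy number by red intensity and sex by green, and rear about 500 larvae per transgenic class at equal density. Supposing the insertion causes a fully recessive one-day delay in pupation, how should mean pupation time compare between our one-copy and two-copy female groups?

Two-copy females should pupate about one day later, on average, than one-copy females. Because the delay is fully recessive, the heterozygotes will develop on the wild-type schedule and the homozygotes will show the whole effect.

The difference would shrink if red intensity let many heterozygotes into the two-copy group. Here, however, there is a single insertion, the larvae are the same age and nearly the same size, debris is excluded and the signals are on scale. Two copies should give roughly twice the red signal, forming a separate cluster, and the expected 1:2:1 proportions will be visible in the sorting plots. Occasional errors would matter little. Even if 5% of the two-copy group were heterozygotes, the measured delay would be about 0.95 day. Halving it would require about a quarter of each group to be misassigned, which is implausible with distinct clusters.

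Reading green intensity within each red class identifies the females, so the tendency of males to pupate earlier will not enter the comparison. Both groups also share parents, hatching time, sorting and rearing density. Each cross should supply roughly 500 two-copy and 1,000 one-copy females, ample for estimating the means.

We will calculate the two-copy minus one-copy difference within each intercross, treat the three crosses as replicates, and read a consistent lag near one day as the expected recessive delay.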